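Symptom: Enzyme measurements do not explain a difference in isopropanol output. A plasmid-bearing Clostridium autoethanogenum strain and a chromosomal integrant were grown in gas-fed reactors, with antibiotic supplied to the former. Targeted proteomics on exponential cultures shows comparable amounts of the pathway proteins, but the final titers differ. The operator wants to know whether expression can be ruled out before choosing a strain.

Repeat the measurement on cells collected at the start of stationary phase, before optical density drops. Strains that match during growth can drift apart later, and antibiotic does not guarantee that a plasmid keeps expressing. That late change may be the difference you are looking for.

Find each strain's plateau from reactor curves, and keep the gas flowing so that starvation does not set the timing. Use triplicate cultures with the same pH regime and, where resistance allows, the same antibiotic exposure, since the drug can itself depress production.

Quantify the enzymes against peptide standards in nanograms per microgram of soluble protein, and total them by operon and for the pathway. If possible, also sample these cultures in early exponential growth and divide late abundance by early abundance. A ratio well under one indicates fading. Where expression is low, test for plasmid loss or deletions.

Support for this explanation is limited and correlative. If the new ranking still disagrees with the final titers, choose the strain by titer.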